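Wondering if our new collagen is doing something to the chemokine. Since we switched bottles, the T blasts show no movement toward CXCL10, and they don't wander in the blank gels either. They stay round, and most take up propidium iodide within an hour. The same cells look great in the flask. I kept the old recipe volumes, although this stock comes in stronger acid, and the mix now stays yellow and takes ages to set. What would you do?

The mix is almost certainly too acidic and is killing the cells. Yellow phenol red and slow setting both point to under-neutralised collagen, so I wouldn't blame the CXCL10.

1. Titrate a cell-free batch on ice, including 10x medium, adding 0.1 to 1 M NaOH in small steps to pH 7.2 to 7.4. Check with narrow-range strips and record the volume.
2. Recalculate for this bottle's collagen concentration, keeping final salts at 1x. Adding 10 to 25 mM HEPES helps hold the pH.
3. Confirm it sets within about 30 minutes at 37°C, then remake it, adding cells last.
4. Check propidium iodide and crawling after an hour before retrying CXCL10.

If cells still die at neutral pH, check osmolality, since neutralising stronger acid adds salt. Failing that, return to the old product.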